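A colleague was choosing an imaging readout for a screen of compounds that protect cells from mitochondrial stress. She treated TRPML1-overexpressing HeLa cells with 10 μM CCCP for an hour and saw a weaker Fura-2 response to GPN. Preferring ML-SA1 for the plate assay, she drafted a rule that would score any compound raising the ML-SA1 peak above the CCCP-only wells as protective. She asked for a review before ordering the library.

This rule probably points backward. CCCP generates oxidants that keep TRPML1 sensitized, partly draining lysosomes while speeding agonist-evoked release. Even with overexpression, stronger gating can outweigh the loss, so expect stress to raise the ML-SA1 peak and protection to lower it.

Before screening, test GPN and submaximal ML-SA1 in separate Ca²⁺-free wells, dividing each baseline-subtracted CCCP peak by its vehicle counterpart. GPN below one with ML-SA1 above one suggests tonic activity. If that holds, select compounds that return both ratios toward one, then exclude direct channel blockers.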